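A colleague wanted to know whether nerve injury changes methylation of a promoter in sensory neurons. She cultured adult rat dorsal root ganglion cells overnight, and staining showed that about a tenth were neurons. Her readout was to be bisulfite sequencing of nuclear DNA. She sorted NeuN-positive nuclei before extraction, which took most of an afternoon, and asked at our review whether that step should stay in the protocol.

The sort should stay. Cell counts can exaggerate the need for purification when the readout is oxygen consumption or acidification, since the few large neurons in these cultures can supply most of both signals. Her assay reads nuclear DNA, however, and a diploid cell supplies two copies of an autosomal promoter whatever its size. About nine tenths of unsorted DNA would therefore be non-neuronal, just as the count suggests. She should check the purity of the sorted nuclei and compare injured with control animals as planned.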